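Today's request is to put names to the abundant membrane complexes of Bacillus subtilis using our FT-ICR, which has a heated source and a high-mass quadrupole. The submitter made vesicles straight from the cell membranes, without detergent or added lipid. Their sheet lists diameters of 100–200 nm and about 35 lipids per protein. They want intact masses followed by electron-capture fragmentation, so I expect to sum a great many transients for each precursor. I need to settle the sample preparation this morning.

I need two things from this sample: free complexes ahead of the quadrupole, and a tip that keeps running. My reflex is the liposome recipe, with glycerol out and glycerol carbonate in. But that recipe handles up to 1,000 lipids per protein, nearly thirty times my load. I probably do not need that strength, and it ignores how readily crowded vesicles clump.

Ordinary glycerol is a gentle supercharger that also stabilizes membranes, so I will include it deliberately. After cleanup on a 100 kDa filter, I will make the sample 5% (v/v) glycerol, 500 mM ammonium acetate and about 300 μg/mL protein. I will try uncoated 4–5 μm tips with a platinum wire at 1.2–1.5 kV, then raise source activation until complexes emerge.

The support for 5% is narrow, and I cannot assume it is best on this instrument. I will run a glycerol-free aliquot with identical settings, tip size and position. Glycerol stays if more complexes resolve without collision-cell activation and the signal holds through the last transient.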